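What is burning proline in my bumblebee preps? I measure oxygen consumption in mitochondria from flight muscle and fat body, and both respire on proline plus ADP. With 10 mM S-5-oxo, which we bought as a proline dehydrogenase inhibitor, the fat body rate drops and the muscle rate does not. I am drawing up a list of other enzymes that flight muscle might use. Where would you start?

I would start with proline dehydrogenase itself, because you have not excluded it. Success with S-5-oxo in one tissue does not validate it in another. In the mouse, 10 mM inhibits proline respiration in liver mitochondria and does practically nothing to kidney respiration, even though both use the enzyme. The older inhibitor, tetrahydro-2-furoic acid (THFA), works in both.

Give your muscle mitochondria 5 mM proline and 2 mM ADP, then titrate THFA through 2, 5 and 10 mM beside a vehicle control. Don't vary proline, which competes with the inhibitor. Leave out glutamate, malate and succinate, which obscure proline's share of the rate. If respiration falls with dose, that points to proline dehydrogenase despite your earlier trace.

The tissue difference is unexplained and the evidence comes from one laboratory's mice, so check both compounds in bees. Permeabilize mitochondria from each tissue with alamethicin, supply 10 mM proline, and compare equal inhibitor doses, detecting the product with 2-aminobenzaldehyde at 440 nm. Unchanged respiration only counts against the enzyme if your compound actually inhibits it in that tissue.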